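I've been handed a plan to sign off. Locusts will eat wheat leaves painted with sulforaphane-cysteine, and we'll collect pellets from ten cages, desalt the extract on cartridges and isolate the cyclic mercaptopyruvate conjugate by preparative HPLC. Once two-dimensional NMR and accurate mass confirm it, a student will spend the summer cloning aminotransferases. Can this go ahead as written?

People will ask about confusing isomers, but the two-dimensional NMR should resolve those.

I notice instead that nobody looks at the sample until processing is over. Whatever is unstable will have been changing throughout, leaving too little of the original and too much of what follows. Cattle blood chilled all day similarly contains dying white cells that were healthy when drawn.

What might I lose? In beetle feces, it's a 4-amino analogue that keeps the cysteine nitrogen and converts unaided into our target during purification. Whether locusts make it is open, but if so, we'd overestimate the target and might spend the summer on the wrong enzymes.

The isolated compound won't establish transamination, so I'm amending the plan. We'll check fresh crude extract for the negative ion at m/z 295.025, ahead of the target at 296.009, and repeat after each step. We'll also feed [¹³C₃,¹⁵N]cysteine conjugate. If the earlier peak gains four daltons, enzymes that oxidise amino groups take priority, and the student should test tissue extracts for oxygen or keto acid dependence before cloning anything.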